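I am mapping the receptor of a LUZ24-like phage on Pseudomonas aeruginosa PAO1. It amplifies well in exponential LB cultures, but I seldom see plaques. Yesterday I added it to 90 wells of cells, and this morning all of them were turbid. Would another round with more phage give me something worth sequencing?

Change the medium first. Related phages bind Psl, and PAO1 growing exponentially in LB displays roughly a tenth as much as in minimal medium, which probably lets sensitive cells swamp mutants. Compare LB with MOPS containing 20 mM acetate, calcium and iron. Grow 10⁵ CFU/mL for 24 hours at 37°C, with and without one phage per cell. Choose the medium with visible clearing and a low infected-to-control curve area ratio, and keep it for precultures, selection, purification and validation. Labs report mixed outcomes, so check that your own parent clears.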